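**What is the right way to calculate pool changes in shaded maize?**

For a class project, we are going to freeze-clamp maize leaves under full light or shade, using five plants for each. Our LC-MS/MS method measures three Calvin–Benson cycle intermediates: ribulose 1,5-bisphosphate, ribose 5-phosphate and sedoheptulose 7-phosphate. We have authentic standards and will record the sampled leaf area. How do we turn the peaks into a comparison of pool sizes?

Ordinary calibrated totals will do the job. The measurement that needs extra care in maize and cassava leaves is sedoheptulose 1,7-bisphosphate (SBP). Much of its signal can stay unlabelled in ¹³CO₂, so conclusions based on SBP or its ratios need a labelling check. Your panel does not include it. Sedoheptulose 7-phosphate is a different compound despite the similar name, and totals remain reasonable for the other cycle intermediates in maize.

Quench each leaf under its treatment light, because these pools change within seconds. Read each extract's concentrations from the standard curves, with the usual checks on recovery and matrix effects. Then calculate:

amount per area = concentration × dilution factor × extract volume ÷ leaf area.

Count each plant as one replicate, and average any repeated injections first. For each compound, plot the individual values and give the difference between shade and full light with a confidence interval.

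There is no reason to buy labelled gas for this question, so compare the three totals directly.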